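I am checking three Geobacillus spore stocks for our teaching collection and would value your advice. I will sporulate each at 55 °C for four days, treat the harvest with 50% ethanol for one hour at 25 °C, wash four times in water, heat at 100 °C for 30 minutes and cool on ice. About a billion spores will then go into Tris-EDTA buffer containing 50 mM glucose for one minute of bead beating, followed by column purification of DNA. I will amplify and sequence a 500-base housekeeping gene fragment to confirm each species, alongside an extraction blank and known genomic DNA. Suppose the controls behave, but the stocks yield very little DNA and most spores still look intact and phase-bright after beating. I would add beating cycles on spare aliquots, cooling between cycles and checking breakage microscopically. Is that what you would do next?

The most useful evidence is what you see under the microscope. A phase-bright spore still has a dehydrated core enclosed by its cortex and coat, and its DNA is not available to a column. If most of your spores look like that after beating, you already have a sufficient explanation for the low yield. A billion spores should contain a few micrograms of DNA, so you started with plenty.

Your pretreatment deserves a moment, because heat that kills vegetative cells can also activate Geobacillus spores, and glucose can act as a germinant. Could they have germinated and lost their DNA along the way? Germinated spores turn phase-dark, and yours have mostly stayed bright. Besides, they meet the glucose only after the washes, when germination would make them easier to break and any released DNA would stay in the tube. I see no reason to change the heating or the buffer.

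Four washes make ethanol carryover negligible. The known DNA shows that the PCR works, and although it would test column recovery only if it went through the column, poor binding could not explain intact spores. Longer beating does shear and warm the DNA already released, so eventually further cycles cost you more template than they free. You are far from that point with most spores unbroken, and a 500-base target survives considerable fragmentation. Cooling between cycles handles the heat, while using spare aliquots protects the stocks.

So yes, I would add the cycles just as you propose, and stop when most spores are visibly disrupted. I am fairly confident that one minute was simply too short, although the number of cycles you need will depend on your instrument and beads. You do not need complete breakage to get a good sequence, so once an aliquot gives a clean product, use that setting for the three stocks.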